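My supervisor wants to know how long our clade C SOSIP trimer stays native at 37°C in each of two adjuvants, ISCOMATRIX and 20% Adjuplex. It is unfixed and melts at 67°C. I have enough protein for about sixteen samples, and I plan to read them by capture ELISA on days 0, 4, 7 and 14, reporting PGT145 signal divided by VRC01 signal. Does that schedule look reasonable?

Sampling over days and normalizing to VRC01 is the natural first choice, but in Adjuplex you may get only background from day four onward. This carbomer-lecithin adjuvant can eliminate detectable binding within three days despite high thermostability. Apex and CD4-binding-site signals fall together, so your ratio could look steady until it becomes noise.

Spend seven samples on Adjuplex at 0, 2, 6, 12, 24, 48 and 72 hours. Sample ISCOMATRIX on days 0, 1, 3 and 7, expecting about half to remain at the end. Use the rest for buffer controls.

Report each antibody separately as 100 × response / untreated starting response, within the linear range. Read late samples at the lowest practical dilution beside adjuvant blanks. Add an open-form antibody, reported directly, and native gels, because trimer can vanish without any open-form signal appearing.

If decay is too fast, switch adjuvant or compare glutaraldehyde-fixed with unfixed protein. The evidence covers few trimers and your ELISA's detection limit may differ, so treat this run as a pilot.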